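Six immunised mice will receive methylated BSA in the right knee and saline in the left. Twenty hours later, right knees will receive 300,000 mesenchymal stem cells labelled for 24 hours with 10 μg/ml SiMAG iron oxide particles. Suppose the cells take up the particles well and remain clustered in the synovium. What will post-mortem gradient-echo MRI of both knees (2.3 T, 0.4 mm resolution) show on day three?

Let's list what separates the two knees. The right has arthritis, a second injection, cells and iron, while the left has had only saline. Normally dark structures such as cortical bone, menisci and tendons appear on both sides, but the effects of inflammation and the extra needle pass will not cancel.

Could those effects imitate the label? Oedema and effusion add water, so they generally look intermediate or bright, and unlabelled cells have much the same susceptibility as surrounding tissue. Bleeding is the more credible mimic, because deoxygenated blood and its breakdown products darken gradient-echo images. However, we would need a sizeable bleed in most mice, whereas a careful injection should leave at most a small track. Any injected air should have been absorbed by day three.

Now we can size the intended signal. At a rough 10 pg of iron per cell, we deliver about 3 μg. A 0.4 mm cubic voxel holds only 0.064 μl, so even a small fraction of that iron, clustered in a few voxels, will strongly dephase the signal at 2.3 T.

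We should therefore see pronounced dark voids in the synovial region of the swollen right knees, with no comparable voids on the left. Blooming will exaggerate their size and may merge them with adjacent bone, so fine localisation will be limited. Arthritic knees given unlabelled cells would make the attribution formal, but the iron is by far the likeliest source of the contrast.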